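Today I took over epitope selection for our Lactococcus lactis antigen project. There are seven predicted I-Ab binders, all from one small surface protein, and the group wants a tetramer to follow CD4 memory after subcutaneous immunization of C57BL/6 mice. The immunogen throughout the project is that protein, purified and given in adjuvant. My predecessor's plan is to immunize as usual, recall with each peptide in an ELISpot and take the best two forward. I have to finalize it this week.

Priming with the complete antigen and recalling with peptides is the standard screen, and it can miss useful epitopes when that antigen is a whole bacterium. The response probably spreads across so many proteins that individual specificities become too rare to count. In that case I would prime with peptides and recall with killed bacteria.

Our immunogen, though, is one small purified protein. It offers few epitopes, and the mice must process it to respond. It is also exactly the immunization we want to follow. I'll keep the inherited plan.

First, I'll check the seven candidates for strong second binding registers, since those would make a tetramer ambiguous.

Next, I'll immunize one group with our normal protein dose and another with adjuvant alone. On day 12, I'll purify CD4 cells from draining nodes and spleen and plate 500,000 per well with 300,000 irradiated naive splenocytes, keeping animals separate.

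Each peptide gets its own wells at 25 µg/mL. No-antigen and irrelevant-peptide wells will show background, ConA will show that the cells can respond, and intact protein will confirm that the immunization took. I'll develop for IFN-γ after roughly 46 hours.

Then I'll subtract no-antigen counts and choose up to two peptides that consistently give more spots in immunized mice than in controls. If the protein recalls well and none of the peptides does, I'll suspect the predictions and order overlapping peptides spanning the protein. If the protein also fails while ConA works, I'll revisit the immunization.

Last, I'll have the tetramers made and magnetically enrich binders from the draining nodes of newly immunized mice. I'll accept a reagent if it finds more CD44-high CD4 cells than in adjuvant-only animals and barely stains CD8 cells.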